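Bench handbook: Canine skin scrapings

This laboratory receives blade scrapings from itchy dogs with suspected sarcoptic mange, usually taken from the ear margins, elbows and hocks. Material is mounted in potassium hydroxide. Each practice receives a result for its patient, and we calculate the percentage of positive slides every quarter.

1. Study the reference images, then scan the entire mount at 100×. Thorough scanning alone is insufficient, because cut mites and hatched shells pass for debris.
2. Record mites (mouthparts and most of the body together), eggs (complete shells) and pellets (piles only). Pellets alone need two experienced readers, since dirt mimics them.
3. Enter mite fragments separately: loose legs, pieces bearing mouthparts, or body pieces, even with just a bristle or some spines. These may be all the blade has left.
4. Enter eggshell fragments separately too: joined halves, single halves, slivers or scraps. Without their own column they tend to go unreported.
5. Photograph slivers and scraps for a second reader before disposal, because artefacts look similar.
6. Divide slides with any accepted finding by slides read. Repeat without fragments, then without only slivers and scraps. Fragments may account for up to a third of human positives, but that evidence is limited, so we need our own figure for dogs.
7. Label older totals as minimums unless fragments were reliably counted. No multiplier can repair them.
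8. State that negative results do not exclude mange, because scrapings often miss the mites.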